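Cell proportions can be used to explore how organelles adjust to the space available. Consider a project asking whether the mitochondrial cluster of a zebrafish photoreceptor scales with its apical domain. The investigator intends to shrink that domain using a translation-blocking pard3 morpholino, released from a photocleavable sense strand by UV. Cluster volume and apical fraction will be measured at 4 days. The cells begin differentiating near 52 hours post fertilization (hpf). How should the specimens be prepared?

Release the morpholino at about 30 hpf. This takes away more than half of the apical fraction, at the price of about half the rods. Waiting until differentiation is imminent seems tidier, but release at about 42 hpf or afterward seems to change little by day 4, though this has not been tested systematically.

Illuminate for 20 minutes or longer, as 10–15 minutes has not been shown to be enough. Since cages may leak over days, use injected siblings shielded from UV as controls. Usable specimens have reduced apical domains, orderly retinal layers and sufficient surviving photoreceptors.

Is early release certain to work? No. It produces the phenotype with this target and cage, but an individual batch still needs checking, and no required lead time has been established for this or any other gene, tissue or chemistry. An unchanged retina says little until staining shows that Pard3 has gone.

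Prepare the specimens at 30 hpf, and verify apical shrinkage and protein loss before interpreting mitochondrial volumes.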